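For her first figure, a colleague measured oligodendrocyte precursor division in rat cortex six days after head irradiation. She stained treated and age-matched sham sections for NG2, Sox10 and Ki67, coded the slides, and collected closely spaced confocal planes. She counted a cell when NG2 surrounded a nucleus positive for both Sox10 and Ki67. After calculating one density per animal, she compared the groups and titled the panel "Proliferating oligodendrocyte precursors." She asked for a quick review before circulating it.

My review began with cell identity. A count based only on NG2 and Ki67 can overstate the precursor response to irradiation, because dividing microglia become more numerous and can label for NG2. Neither branching nor an intact cortex distinguishes them, and in that design I would ask for Iba1 exclusion.

Her scoring rule, however, requires Sox10 in the dividing nucleus itself. In the cortex, Sox10 marks the oligodendrocyte lineage and is absent from microglia, while the surrounding NG2 identifies the precursor stage. A microglial cell would fail her rule even if it carried NG2 or lay against a precursor's process. She therefore has no reason to restain or apply a contamination factor.

The remaining choices are also sound. The shams match in age, the scoring was blinded, and each animal contributes one value. Her title claims proliferation without implying that the population expanded or that new oligodendrocytes appeared. I told her to keep the comparison and circulate the figure as drafted.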